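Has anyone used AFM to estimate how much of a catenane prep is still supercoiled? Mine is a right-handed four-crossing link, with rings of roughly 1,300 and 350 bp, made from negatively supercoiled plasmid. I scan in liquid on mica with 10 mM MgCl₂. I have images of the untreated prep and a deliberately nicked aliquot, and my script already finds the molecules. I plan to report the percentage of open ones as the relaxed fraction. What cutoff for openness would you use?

Small supercoiled DNA loses most of its plectonemic crossings when it binds mica through Mg²⁺, because the linking deficit moves from writhe into twist. An open molecule can therefore be fully underwound, and no cutoff will give you the relaxed fraction.

Your score could even run backwards. Right-handed interlinking gives the larger ring positive writhe. After nicking, it can curl into a positive loop inside the smaller ring, drawing the crossings together. Negative supercoils hinder this, so your nicked aliquot may well be the less open one.

Measure the nicked fraction by gel, and use AFM to compare shapes. Begin by depositing an unlinked plasmid, both nicked and supercoiled, in your buffer. If the supercoiled form keeps few crossings, expect nicking to increase catenane clustering. Have your script count crossing regions and the branches leaving each, allowing open, taut, bow-tie, clustered and unclassified outcomes. Run this before any traceability filter, which would preferentially remove clusters.

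The evidence is narrow, so don't extend this expectation to left-handed links, much bigger rings or Ni²⁺ deposition without testing it.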